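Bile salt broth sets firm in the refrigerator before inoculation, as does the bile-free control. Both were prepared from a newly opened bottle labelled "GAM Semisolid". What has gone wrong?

You've used the semisolid version of GAM, which contains agar and is meant to set. The bile-free control gelling too shows that the bile salts aren't needed to explain it. For liquid cultures, you want the product labelled GAM Broth.

Semisolid medium normally makes a soft gel that stiffens in the cold. If yours is as hard as an agar plate, also check the amount weighed and the final volume against the label.

To get going again:

1. Remake both the test medium and the control from one batch of GAM Broth or Modified GAM Broth, matching whichever you used before. Check that the ingredients list no agar, and follow the label for weighing and autoclaving.
2. Add the bile salts from filter-sterilised stocks once the medium has cooled, and give the control the same volume of water.
3. Refrigerate one tube of each overnight to confirm that they stay liquid. If only the bile tube thickens now, check its pH and rewarm it, since deoxycholate and glycodeoxycholate can gel by themselves in cold or acidic medium.
4. Pre-reduce the broth overnight before inoculating, because without agar it takes up oxygen more readily.

I wouldn't try to rescue this batch for OD readings. Agar needs near-boiling temperatures to melt and sets again as it cools, so warming to 37°C won't give you a true broth.

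If you have to wait for the right powder, MRS broth works for lactobacilli, and for bifidobacteria with 0.05% cysteine added. Use it for the controls too, as bile tolerance depends on the medium. The semisolid bottle is still useful for stab cultures, so mark the lid "contains agar" and keep it.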